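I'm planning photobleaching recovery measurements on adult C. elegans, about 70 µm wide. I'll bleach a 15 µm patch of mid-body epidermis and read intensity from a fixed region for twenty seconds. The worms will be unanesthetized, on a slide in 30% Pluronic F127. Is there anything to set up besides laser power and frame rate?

Yes, you need to keep the bleached tissue inside that region. Adults go on crawling after F127 sets, at roughly 100 µm every five seconds. Unbleached tissue sliding into view will look like recovery. A mild squeeze with 40 µm spacers still permits about 25 µm, more than your whole patch.

Use 30 µm polystyrene beads in 30% w/v F127, held at 4°C. With the worms in 10 µL of buffer, put the mixture around them and on the coverslip. Push down evenly to a single bead layer within two minutes and let it warm to room temperature. Expect a swinging nose, with mid-body and tail movement of 1–2 µm per five seconds.

That figure isn't your total drift, and outcomes aren't consistent across labs. Record twenty-second movies with and without compression, and compare a nearby landmark's movement with the finest detail you need within the patch.

Do your bleaching in the compressed mount, finish in about ten minutes, and release the animals by lifting the coverslip and adding buffer.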